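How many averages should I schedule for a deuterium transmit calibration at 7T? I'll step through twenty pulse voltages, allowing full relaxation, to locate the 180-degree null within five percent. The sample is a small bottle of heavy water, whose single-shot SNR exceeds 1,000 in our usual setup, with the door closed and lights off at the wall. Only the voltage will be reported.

Averaging budgets depend on the noise floor, and yours involves equipment that may be less idle than it looks. Unlit fittings can still interfere at 46 MHz, probably through their power supplies. For weak metabolites, that can mean longer scans unless the circuit is isolated.

To change your answer, however, the noise would have to rival the differences you're measuring. Your SNR already includes whatever the lighting contributes. Five percent away from the null, the signal is about fifteen percent of maximum, over a hundred times the noise, and receiver noise doesn't move the null itself.

Keep using the wall switch, take one acquisition per voltage, and interpolate the zero crossing.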